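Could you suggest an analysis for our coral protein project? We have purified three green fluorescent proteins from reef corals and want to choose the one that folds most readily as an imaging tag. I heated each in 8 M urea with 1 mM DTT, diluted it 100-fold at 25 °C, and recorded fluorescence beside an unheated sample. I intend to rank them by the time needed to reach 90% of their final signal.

That ranking could be decided by chromophore chemistry. In GFP preparations, typically 10–20% of recovery appears to come from immature protein that refolds and then matures, which is enough to control the time to 90%. The evidence comes from matching rates in closely related variants, so test whether it holds for your coral proteins.

First, repeat each denaturation with 5 mM dithionite to reduce the chromophore. Dilute into aerated buffer lacking dithionite and fit F = A[1 − exp(−kmat·t)]. Each protein needs its own kmat, because variants can differ about tenfold. Follow both treated and untreated samples for about five maturation half-times.

Next, correct your ordinary traces for bleaching using the unheated samples, and fit three rising exponentials with free rates. Keep the third only where the data support it.

Wherever k3 agrees with that protein's kmat, assign the phase to maturation. Rank folding by k1, k2 and the fast fraction, A1/(A1 + A2), and list maturation as a separate property of the tag. Where the rates disagree, look for aggregation or trapped intermediates before ranking.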